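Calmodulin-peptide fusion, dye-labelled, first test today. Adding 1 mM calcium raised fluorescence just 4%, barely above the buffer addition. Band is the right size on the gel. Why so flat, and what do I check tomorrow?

My best bet is that the sensor was already calcium-bound. Buffers without a chelator often contain micromolar calcium, and a fused peptide raises calmodulin's affinity, so another 1 mM may have little left to do.

Tomorrow, read it in 50 mM HEPES, 100 mM KCl, pH 7.4, with 1 mM EGTA. Add calcium to 2 mM total, then EGTA to 5 mM, alongside matched buffer additions. Use pH-adjusted EGTA and avoid phosphate, which precipitates calcium. A reversible change means the sensor works.

If it stays flat, check these in order:

- The dye may not sense the conformational change. Compare fluorescence before and after proteinase K digestion. Strong brightening means it is quenched but calcium doesn't release it, while little change suggests it was never quenched. Either way, try another dye position or spacer length.
- Free dye or labelled tRNA may be swamping the signal. Scan the gel for fluorescence, including the front, and repurify if much lies outside your band.
- The fusion may not be switching. Look for a mobility shift on native gels with calcium versus EGTA, which supports calcium binding. If it binds, try a longer linker to the peptide.

Check today's buffer recipe first, too. If it already contained 1 mM or more EDTA or EGTA, you may simply need more calcium.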